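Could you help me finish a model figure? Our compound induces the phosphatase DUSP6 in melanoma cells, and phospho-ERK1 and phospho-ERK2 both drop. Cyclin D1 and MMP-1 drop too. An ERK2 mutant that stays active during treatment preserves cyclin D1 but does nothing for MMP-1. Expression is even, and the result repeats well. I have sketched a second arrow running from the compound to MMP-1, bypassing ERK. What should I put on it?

Hold off on that arrow, because ERK1 is still switched off in your rescued cells and may be what sustains MMP-1. Cyclin D1 vouches only for functions that ERK2 can perform.

Silence ERK1 alone and ERK2 alone, blot to check that each reagent spares the other kinase, and compare both readouts. These isoforms often overlap, so include a double knockdown. Next, silence DUSP6 and add your compound. If that protects MMP-1, and MMP-1 tracks ERK1, try rescuing with active ERK1. For now, your figure should show ERK involvement as unresolved.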